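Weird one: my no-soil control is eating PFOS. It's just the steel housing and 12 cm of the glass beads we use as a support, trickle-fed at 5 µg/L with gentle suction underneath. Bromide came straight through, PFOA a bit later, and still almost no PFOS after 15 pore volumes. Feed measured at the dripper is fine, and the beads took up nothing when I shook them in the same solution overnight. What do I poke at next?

Poke at the water content of the beads. My bet is that PFOS is collecting at air-water interfaces in the partly drained bed. Beads drain under very little suction, and your shake test kept them submerged, so it only tested the glass. The arrival order fits too, since PFOS is more surface active than PFOA.

Each centimetre of drained coarse sand can delay PFOS by roughly 65 mm of drainage (outflow volume divided by bed area). Beads could differ severalfold, but that suggests around 800 mm for your bed, or many tens of water-filled pore volumes, so seeing almost nothing after 15 is plausible.

The quickest test is to flood the bed you already have. Weigh it, stop the feed, release the suction and slowly fill from below with degassed, PFAS-free background solution. Reweigh to see how much air you displaced, then collect three to five pore volumes in small fractions, including any overflow. Collapsing the interfaces should release a slug of PFOS, possibly well above the feed concentration. You have loaded about 75 µg per litre of pore volume, which gives you a recovery target. To confirm, run a fresh bed fully saturated at the same flow, where PFOS should arrive close to bromide.

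If flooding releases little, the next suspect is something your checks missed, especially a membrane, seal or outlet tube. Extract those, the housing and the wet beads separately with methanol, and replace any offending part with steel or polypropylene. PFOS mainly in the beads could still mean trapped air. Finally, pass some feed directly through your collection and sample preparation steps. If it disappears there, drop any filtration and extract whole bottles with a methanol rinse.

If it is the interfaces, swap the beads for a thin porous steel plate that stays saturated, with an air entry value above your suction. A centimetre or so of much finer beads can work on the same principle, but check that they stay saturated, since even that little can delay PFOS once drained. Steel mesh should do if you can accept free drainage and a wetter soil base. Recheck at working flow, suction and concentration, aiming for a delay below about a tenth of your planned drainage.

Any soil runs on this support may overstate retardation, so extract their beads with the pore water and count that PFOS as leached from the soil. I wouldn't simply subtract the control's delay, because soil leachate can change the retention.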